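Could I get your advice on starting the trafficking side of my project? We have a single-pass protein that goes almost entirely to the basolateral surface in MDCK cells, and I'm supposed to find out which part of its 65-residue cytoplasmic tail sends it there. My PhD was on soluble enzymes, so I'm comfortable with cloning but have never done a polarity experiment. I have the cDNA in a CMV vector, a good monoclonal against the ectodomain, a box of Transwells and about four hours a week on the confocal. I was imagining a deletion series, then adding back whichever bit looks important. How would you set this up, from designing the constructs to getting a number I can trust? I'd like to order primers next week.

Your plan is sound. Assuming a type I protein, I'd make full length and truncations retaining about 50, 35, 20 and 5 tail residues, preserving the basic residues beside the membrane. These help seat the transmembrane helix, and cutting flush with it may leave the protein in the ER. Adjust the endpoints to avoid splitting candidate tyrosine or dileucine motifs. Leave them untagged, provided your antibody doesn't stain untransfected MDCK cells. Test full length against tailless (the 5-residue stub) first, because if tailless remains basolateral, deletions alone won't locate the signal.

Once you find a region, scan it with blocks of three alanines in the full tail, then graft it onto an apical reporter such as the p75 neurotrophin receptor to test sufficiency. Signals can be redundant, so order primers for complementary internal deletions too. Keep the basic residues in your grafts and internal deletions as well. If a construct lacking them sticks in the ER, restore them with and without your candidate motif before calling the motif inactive.

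Make stable MDCK II pools with modest expression, since overexpression saturates sorting. Seed about 250,000 cells per 12 mm insert with 0.4 micron pores and grow for four to five days, feeding daily. Check ZO-1 staining and fluorescent dextran leakage. Electrical resistance is naturally low in this strain, so don't be alarmed by that.

Get your number from surface biotinylation. Label parallel filters from either the apical or basolateral side with 0.5 mg/ml fresh sulfo-NHS-SS-biotin in PBS containing calcium and magnesium, twice for 20 minutes on ice. Quench with glycine, lyse without reducing agent, capture on streptavidin and blot within the linear range. Report basolateral signal as a percentage of apical plus basolateral across three independent experiments. Probe for E-cadherin and gp135 as basolateral and apical controls, aiming for about 90% on the expected side. Also compare surface with total protein, so you can spot mutants stuck in the ER.

Save the confocal hours for confirmatory XZ sections, adding antibody to both sides of the filter. This week, check whether your monoclonal works on a western. If it doesn't, immunoprecipitate with it and detect with streptavidin, using noncleavable biotin instead.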